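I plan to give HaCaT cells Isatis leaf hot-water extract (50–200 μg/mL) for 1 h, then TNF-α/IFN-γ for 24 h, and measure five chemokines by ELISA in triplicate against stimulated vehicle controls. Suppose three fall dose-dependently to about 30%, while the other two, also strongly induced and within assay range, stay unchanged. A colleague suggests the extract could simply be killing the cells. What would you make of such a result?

Your colleague's suggestion makes a prediction that you can check against the other two chemokines. All five come from the same cells, so killing enough of them to cut three outputs by 70% should pull down the remaining two as well. Those two are strongly induced and within assay range, so neither a baseline floor nor ELISA saturation is hiding a fall. A general shutdown of translation or secretion has the same difficulty.

Timing could offer a way around this. If the unchanged pair were released early and the other three late, delayed death could spare the pair. However, their production would have to be nearly finished before substantial damage began, at every dose, despite the extract being present from before stimulation. Chemokines induced by TNF-α/IFN-γ generally keep accumulating over many hours, so I consider that unlikely. Leakage from dying cells is also a poor explanation, since these cells hold little stored chemokine and the leakage would have to offset the loss closely for both.

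I would read the result as a selective, dose-dependent reduction of three chemokines, with the other two providing good internal evidence that the cells remain functional. Simple killing does not fit that pattern. An LDH measurement or cell count in stimulated wells at 200 μg/mL would document viability and pick up any modest toxicity, but I would not expect it to overturn the reading. The pattern alone does not identify which pathway the extract affects.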